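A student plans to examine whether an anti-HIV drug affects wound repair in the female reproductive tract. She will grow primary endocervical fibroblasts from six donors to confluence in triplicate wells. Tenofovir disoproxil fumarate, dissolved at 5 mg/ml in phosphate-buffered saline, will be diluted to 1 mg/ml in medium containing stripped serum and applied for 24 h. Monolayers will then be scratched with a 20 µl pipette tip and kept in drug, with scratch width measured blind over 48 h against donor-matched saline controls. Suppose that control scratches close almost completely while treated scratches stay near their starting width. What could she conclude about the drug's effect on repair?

A scratch stays open if cells stop migrating and dividing, but it also stays open if they are dying, so the dose matters. With a molecular mass of about 636, tenofovir disoproxil fumarate at 1 mg/ml is roughly 1.6 mM. That is around a thousand times the peak plasma tenofovir concentration after oral dosing, and this prodrug enters cells far more readily than tenofovir itself. Topical products can give high local levels, but 72 hours of continuous millimolar exposure is likely to injure or kill cultured fibroblasts. A nearly complete lack of closure fits that outcome. Donor matching and blind measurement make the difference reliable without distinguishing its causes, because only the treated wells face this toxicity.

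She should repeat the assay across a range extending down to low micromolar and submicromolar doses, with live/dead staining and cell counts at scratching and at 48 hours. Slower closure in a healthy monolayer would support an effect on repair.

As it stands, she could conclude only that 1 mg/ml prevents closure in culture, quite possibly through cytotoxicity, and could not claim that the drug specifically impairs wound repair.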